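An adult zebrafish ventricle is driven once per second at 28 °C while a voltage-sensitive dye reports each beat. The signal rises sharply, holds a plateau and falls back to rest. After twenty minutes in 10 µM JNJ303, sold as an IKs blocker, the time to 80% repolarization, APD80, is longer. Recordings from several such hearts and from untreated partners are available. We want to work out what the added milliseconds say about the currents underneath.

Split the duration into two terms: APD80 = APD25 + (APD80 − APD25), where APD25 is the time to 25% repolarization. The first covers early repolarization, and the second approximates phase 3. Either can raise the total, so the total cannot identify a current.

Voltage falls at a rate proportional to net outward current. IKr and IKs supply outward current during phase 3, so blocking either should enlarge the second term and lower APD25/APD80. Calculate both measures per heart from roughly ten beats, against time-matched controls.

Because these currents share the work, removing IKr makes repolarization depend more on IKs. It follows that an IKs blocker should act more strongly when added after 30 minutes in maintained 10 µM E4031, measured from a stable new baseline.

JNJ303 detectably meets neither prediction, though the evidence is thin. Its IC50 on zebrafish Kv7.1/KCNE1 also lies above 100 µM, so its early delay probably has another source. Conclude IKs only when shape, reserve and block of the zebrafish channel all agree.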